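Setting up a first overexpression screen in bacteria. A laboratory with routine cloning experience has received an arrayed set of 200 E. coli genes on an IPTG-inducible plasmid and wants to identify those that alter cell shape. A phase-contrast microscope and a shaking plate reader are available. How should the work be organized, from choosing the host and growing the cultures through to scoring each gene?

Use MG1655 or BW25113, with lacIq on the plasmid, since recA cloning strains have irregular morphology. Transform in 96-well format, maintaining selection and adding 0.2% glucose to limit leakage. Include empty vector on every plate and sulA as a filamentation control.

Dilute overnight cultures 1:200 into selective LB without glucose and follow growth at 37°C in the reader. At an OD600 near 0.1, add 0, 0.05 or 0.5 mM IPTG. Sample after two hours, diluting as needed because cells shorten approaching stationary phase. Fixing with 2% formaldehyde lets imaging wait.

Photograph at least 100 cells per well on 1% agarose pads. Score blind for filaments, rounding, chains and bulges, and measure length and width in MicrobeJ. Sequence hits and retest three fresh transformants, reporting growth alongside shape because toxicity alone can cause filamentation.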